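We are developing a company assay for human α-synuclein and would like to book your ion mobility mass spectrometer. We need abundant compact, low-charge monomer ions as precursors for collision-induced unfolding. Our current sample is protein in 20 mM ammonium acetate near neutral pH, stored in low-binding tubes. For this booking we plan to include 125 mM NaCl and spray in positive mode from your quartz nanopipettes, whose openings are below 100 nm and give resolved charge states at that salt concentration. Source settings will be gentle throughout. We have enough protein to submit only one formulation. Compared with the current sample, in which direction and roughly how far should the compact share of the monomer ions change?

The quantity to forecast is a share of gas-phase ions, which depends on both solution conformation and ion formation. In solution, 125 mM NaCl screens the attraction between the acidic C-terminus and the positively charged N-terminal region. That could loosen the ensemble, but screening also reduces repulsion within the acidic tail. As a droplet dries, the chain has little time to rearrange, and the shape it brought from solution influences how much charge it takes. An open chain generally emerges highly charged and extended. So which screened interaction matters more to the overall shape? The tail may shorten locally, but releasing it from the N-terminal region removes a contact that folds the entire chain back on itself. With ionic strength rising about sevenfold, that favours a loss of compact ions.

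Bound sodium could conceivably hold the drying chain together, although openings below 100 nm leave little salt in each droplet. The argument gives a likely direction and no magnitude. The rest comes only from measurements on α-synuclein, which are so far few: adducts make little difference to its size, and at 125 mM NaCl the compact family tends to be nearly absent. Comparing the low-charge mobility peaks in two short sprays would show this, had you material for both.

Submit the protein in 20 mM ammonium acetate alone. Adding the NaCl is likely to cut the compact share almost to zero, even though the charge states remain resolved.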